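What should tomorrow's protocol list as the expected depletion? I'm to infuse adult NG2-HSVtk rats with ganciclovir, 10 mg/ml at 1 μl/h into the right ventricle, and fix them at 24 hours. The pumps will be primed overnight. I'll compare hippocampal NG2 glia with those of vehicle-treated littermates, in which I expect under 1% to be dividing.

A slow pump start could eat into so short an experiment, but priming takes care of that.

The harder issue is that the cells I spare will react to the ones I kill. Wherever losses trigger division and a drug is waiting for dividing cells, susceptibility can spread far beyond those that began with it.

NG2 glia replace missing neighbors, so this probably happens during our infusion. Predicting a loss of a few percent would be far too cautious, and could lead me to reject good sections as badly stained.

I couldn't have deduced the speed, but in this line 240 μg daily can remove about 85% of hippocampal NG2 glia in a single day, and over 99% in two. I'll list roughly one sixth of control density remaining, with wide variation between rats. Because other groups get mixed results, I'll verify it with NG2/Olig2 double staining, hemisphere by hemisphere, and add a 48-hour group, which should show whether we reach near-total loss.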